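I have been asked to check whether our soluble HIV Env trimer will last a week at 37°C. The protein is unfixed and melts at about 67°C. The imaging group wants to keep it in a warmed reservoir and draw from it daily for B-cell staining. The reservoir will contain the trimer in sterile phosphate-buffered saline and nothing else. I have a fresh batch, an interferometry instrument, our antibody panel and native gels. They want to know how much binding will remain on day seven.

My first thought is to take a few samples across the week and expect a small decline. Is there any reason that would mislead me?

It would if the trimer were mixed with carbomer-lecithin adjuvant. At 37°C, that can abolish detectable binding to even a thermostable, unfixed trimer within three days, with apex and CD4-binding-site signals going together. Then I would need samples within hours. But this reservoir holds only protein and saline, so buffer stability is exactly the property they are asking about. A trimer like ours should keep roughly nine tenths of its binding for a week. The ordinary schedule will do.

1. I will prepare duplicate sealed tubes at the reservoir concentration and measure the untreated starting material.
2. I will hold the tubes at 37°C and sample on days one, three, five and seven.
3. I will run a short dilution series to choose one working dilution in the linear range, with saline as the blank.
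4. At each time, I will measure binding to a quaternary-specific apex antibody, a CD4-binding-site antibody that recognizes both monomer and trimer, and an antibody that recognizes only open forms.
5. For each of the first two, I will calculate retention as 100 × response at time t / untreated starting response. I will report the open-form response directly.
6. I will run native gels alongside to confirm that the trimer band remains.

I see no need for hourly sampling or cross-linking, and fixation could cost some of the apex binding they want for staining. My expectation is only a guide, so I will give them the measured day-seven values for this batch. If binding stays high and the band stays sharp, they can use the reservoir as planned.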